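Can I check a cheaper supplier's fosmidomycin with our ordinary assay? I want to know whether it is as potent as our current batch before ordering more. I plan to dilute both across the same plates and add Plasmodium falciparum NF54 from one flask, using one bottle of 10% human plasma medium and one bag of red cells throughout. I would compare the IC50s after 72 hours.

Yes, your ordinary assay suits this job.

The time to worry about plasma is when fosmidomycin values come from different media. Parasites salvage plasma lipid and so escape part of the drug's effect, which is why NF54 has an IC50 roughly three times higher in whole plasma than in delipidated plasma. Testing the new powder today against an old value from another supplement could therefore mislead you about the supplier.

You have one flask, one bottle of medium and one bag of cells serving both batches. Whatever protection the parasites get, and wherever it comes from, it is equal on both sides. Extracting the plasma would add work without helping you choose.

Prepare both stocks at the same molar concentration, allowing for the salt form, and run matching dilutions with drug-free controls. Repeat on separate days with both batches in every run, and calculate the IC50 ratio within each run. Note the plasma lot and percentage with the results. If the batches agree within your assay error, order the cheaper one.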